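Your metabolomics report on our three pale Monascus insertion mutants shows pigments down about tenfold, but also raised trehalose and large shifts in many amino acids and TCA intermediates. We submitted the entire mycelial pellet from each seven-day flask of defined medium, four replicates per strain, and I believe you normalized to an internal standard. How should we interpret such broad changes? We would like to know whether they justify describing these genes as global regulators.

I would not call them global regulators on these data. My first suspicion is a difference in biomass or growth stage. An internal standard corrects for recovery and instrument response, but not for how much mycelium was extracted, so whole pellets of different sizes can produce broad apparent changes. By day seven, the strains may also have exhausted their carbon or nitrogen to different extents. That alone can shift trehalose, amino acids, TCA intermediates and pigments.

First, confirm the normalization and compare any pellet weights you recorded. If most metabolites move together by a similar factor, suspect sample amount. Reanalyze per unit dry weight, or use probabilistic quotient normalization with the pigments excluded. A tenfold pigment loss will probably survive this, but rescaling cannot correct for growth stage.

If the mutant pellets are small, test for partial auxotrophy, since a starved strain can also be pale. Selection on minimal medium after Agrobacterium transformation would not exclude this, as background hyphae and bacteria may feed such mutants. Compare washed spores of purified strains and the parent on rich and defined media, and see whether amino acids, vitamins or bases restore both growth and pigment.

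The next possibility is a consequence of losing pigment synthesis itself, which consumes acetyl-CoA, malonyl-CoA and NADPH, as well as amino compounds to form the red pigments. A pigment polyketide synthase mutant is the best control, since changes shared with it need no regulatory explanation.

For the next run, grow the parent and mutants from equal spore inocula and harvest four flasks each on days three, five, seven and ten. Record dry weight, pH, pigment, and residual sugar and nitrogen. Filter, rinse and freeze the mycelium quickly in liquid nitrogen, then submit equal freeze-dried masses, around 20 mg, from matched growth stages. The inexpensive measurements will tell you which samples are worth running.

A global role becomes credible if changes persist at matched stages, extend to other secondary metabolite clusters or development, and are reversed by complementation, ideally with supporting expression data. Check that each strain has a single insertion too. For now, I would describe them as pigment-deficient insertion mutants with altered metabolite profiles at day seven.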